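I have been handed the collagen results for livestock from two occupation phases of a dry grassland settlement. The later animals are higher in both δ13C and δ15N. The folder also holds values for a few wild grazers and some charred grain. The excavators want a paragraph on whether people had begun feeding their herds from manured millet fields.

Before I credit manure, I need to know what a change in grazing would do. Wild C4 herbs can have higher δ15N than neighbouring C3 herbs, so eating more of them could lift both values.

First I need D, the wild C4 minus C3 difference in δ15N, from plants sharing unmanured ground and weighted by likely diet. Failing that, I can borrow 2.3‰, the working value for semi-arid northern China, and vary it over 1–5‰ for species composition.

Next I will estimate each phase's C4 fraction, f, from δ13C and subtract D × (f_later − f_earlier) from the observed δ15N rise. A shift of half the diet would account for about 1.2‰. I must carry through the uncertainty in D, diet and phase means.

If the remainder overlaps zero, I will write that wild forage suffices, although crop fodder remains possible. A clear excess makes manuring a candidate, alongside drier or dung-enriched pasture and physiology.

Evidence for the offset is mixed, so I will also try zero and negative values, and check against the wild grazers and grain.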